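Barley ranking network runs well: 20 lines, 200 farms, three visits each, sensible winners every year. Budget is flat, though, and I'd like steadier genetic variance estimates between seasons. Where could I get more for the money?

My best bet is to trade some repeat visits for more farms. Ranking the same trait on the same plots again largely repeats what you know, whereas a new farm adds independent comparisons. I would keep the visit nearest harvest, plus an earlier one if a key trait needs it, and collect the rest by phone or record card.

Test this on your existing data first. Refit each season with one, two and three visits, bootstrap whole farms about 500 times, and compare the spread of the genetic variance estimates. Then cost the options, including seed and recruitment. Going from 200 to 300 farms would cut the standard error due to farm sampling by about 18%, if information per farm holds up. If recruitment is your main expense, or visits are what keep farmers involved, keep the visits.

These changes are also worth considering:

- Fit all seasons together in a one-stage ranking model, with random line and line-by-season effects. This costs only analysis time and separates lasting differences from seasonal ones.
- If entries change, carry over four or five lines to link seasons, and leave checks out of the genetic variance.
- Balance the allocation so that lines appear equally often in each region and meet as many different rivals as possible.
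- If farmers rank three lines, try four. This suits networks where plots are cheap and travel is expensive, but pilot it for completion rates.
- Weigh yields on perhaps 30 to 40 farms if you need variance in real units, or if some lines almost always win or lose, since ranks capture large gaps poorly.

Before moving any money, compare the swings between seasons with your bootstrap intervals. Much larger swings suggest real seasonal differences or changing entries, which extra farms won't cure. With 20 fresh lines each year, sampling the lines alone gives the variance a relative standard error of about 32%, so a pooled three-season estimate would be the better buy.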